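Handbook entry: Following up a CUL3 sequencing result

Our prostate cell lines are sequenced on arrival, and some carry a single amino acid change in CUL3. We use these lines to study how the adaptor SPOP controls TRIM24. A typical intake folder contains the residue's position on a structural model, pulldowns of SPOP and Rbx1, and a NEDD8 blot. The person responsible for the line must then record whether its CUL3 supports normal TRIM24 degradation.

Signing off from the folder alone could record an inactive ligase as fully active. Even a conservative change away from known interfaces can pass all three assays while weakening the adaptor's binding to substrate. Never enter "neutral" without steps 2 and 3.

1. Compare empty vector, wild-type CUL3 and variant at matched cullin and SPOP expression. With S as normalized TRIM24 abundance, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means wild-type activity and zero means no effect. Titrate to a nonsaturating dose at which wild type clearly lowers TRIM24. Without that decrease, the ratio is meaningless.

2. Immunoprecipitate SPOP in all three conditions and divide recovered TRIM24 by recovered SPOP. This measures recruitment, which the intake assays omit. Inhibit the proteasome briefly beforehand and check that inputs are similar, because a failing ligase leaves extra substrate that can conceal poor binding.

3. Deplete CUL3 and SPOP separately in the carrier line and several wild-type lines. If a kinase primes the degron, inhibit it too in separate wells. Verify each perturbation. TRIM24 should rise wherever the pathway operates, so a flat response confined to the carrier suggests that it was already off.

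4. Return to the folder to locate any defect. Normal assembly with low recruitment points to poor substrate capture. If both are normal but degradation fails, examine ubiquitin transfer.

5. Measure TRIM24 half-life, ubiquitination and mRNA, since abundance also depends on synthesis. Include degron-mutant TRIM24 as a negative control. Restore wild-type CUL3 or correct the allele to test causation.

6. Record the conclusion for TRIM24 only, since other substrates may differ. This precaution rests on sparse, qualitative evidence. The structural cause is unknown, and weak recruitment may explain only part of a defect, so let your own measurements decide each entry.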